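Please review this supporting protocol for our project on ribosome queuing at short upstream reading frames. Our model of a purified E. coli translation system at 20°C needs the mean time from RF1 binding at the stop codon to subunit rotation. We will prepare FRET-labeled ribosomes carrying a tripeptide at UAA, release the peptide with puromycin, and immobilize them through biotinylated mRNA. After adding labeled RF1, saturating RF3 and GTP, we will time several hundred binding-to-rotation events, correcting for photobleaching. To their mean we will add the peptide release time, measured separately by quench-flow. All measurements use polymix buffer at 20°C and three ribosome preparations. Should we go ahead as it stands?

The required quantity is the time from RF1 binding to rotation on a ribosome that still carries its peptide. The protocol reconstructs it as a sum, which holds only if release precedes rotation and if RF1 binding to a puromycin-treated ribosome recreates the state immediately after RF1-catalyzed release.

Several concerns are minor. Buffer and temperature match throughout, photobleaching is corrected, and several hundred roughly exponential events give a sampling error near 5%. The mRNA tether lies away from the factor-binding sites. Residual puromycin could compete with RF1 at the peptidyl transferase center, but it binds weakly and should wash out during immobilization.

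Puromycin, however, also leaves a deacylated tRNA in the P site well before RF1 arrives. Peptidyl-tRNA holds the ribosome mainly nonrotated, whereas deacylated tRNA can enter the P/E hybrid state and permits spontaneous rotation. RF1 therefore meets a fluctuating population, on which saturating RF3 can already act. A measured interval may include RF1 capturing the nonrotated state and settling into its active conformation, or may end early because rotation occurs before RF1 has settled. In normal termination, RF1 is already accommodated when the peptide is released.

Adding the quench-flow time cannot repair this difference. That time already includes accommodation, which could thus be counted twice, and the sum ignores any RF3 recruitment that overlaps with hydrolysis. These errors need not cancel, and all three preparations would share them. They would matter little if release dominated the total, but nothing stated establishes that.

As it stands, the protocol risks supplying a precise time for a different pathway and should be changed. Omit puromycin, immobilize intact tripeptidyl complexes, and deliver labeled RF1, RF3 and GTP during imaging. Time the interval from RF1 binding to the first rotation on each ribosome, and use that mean without adding the quench-flow time.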